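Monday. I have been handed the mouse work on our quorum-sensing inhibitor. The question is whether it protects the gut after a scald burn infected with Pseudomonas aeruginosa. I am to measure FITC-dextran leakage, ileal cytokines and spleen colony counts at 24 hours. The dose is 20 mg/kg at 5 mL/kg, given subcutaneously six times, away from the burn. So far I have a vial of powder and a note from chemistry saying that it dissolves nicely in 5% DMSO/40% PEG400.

Each number I collect will come from a mouse responding to the infection, the compound and the liquid carrying it. That liquid worries me. PEG400 blocks Pseudomonas growth at roughly 35%, even 5% DMSO slows it, and both damp inflammation. Distance from the burn is no safeguard, since repeated injections can still reduce spleen counts and cytokines, and might remove about half the leakage.

Against untreated mice, I would credit our compound with the solvent's work. Against vehicle mice, I might miss its benefit because little disease remains. I need an inactive carrier first, and can solve solubility within that constraint.

1. I will set chemistry's recipe aside. My target is 20 mg/kg divided by 5 mL/kg, or 4 mg/mL.
2. I will make 10–20% w/v 2-hydroxypropyl-β-cyclodextrin in sterile water, add the powder and sonicate. After checking pH and tonicity, I will sterile-filter the clear solution and measure its concentration and stability.
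3. If it will not dissolve, I will try a carboxymethylcellulose suspension or sesame oil, neither of which may go into a vein.
4. I will grow our strain with each excipient, the full vehicle and plain medium, keeping nutrients equal. Slower growth counts as a warning.
5. I will give infected, burned mice either blank vehicle or the same volume of saline, using all six injections and all three readouts. Healthy mice cannot reveal masking. The vehicle passes only if its effect is small next to what I expect from the drug.
6. I will carry both controls into the real experiment. If DMSO or PEG proves unavoidable, I will minimize total exposure and enlarge the groups for the narrower window.

The evidence behind my worry is narrow and concerns frequent dosing of the combination. It does not establish that the substitutes are inert, so step 5 decides.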